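When mapping resilin in three dimensions by confocal microscopy, it is natural to treat blue autofluorescence as resilin. In the pleural arches (energy stores) of adult froghoppers and planthoppers, however, chitinous cuticle itself fluoresces blue under 405 nm excitation, strongly enough to serve as the cuticle channel. Blue signal at this excitation therefore does not by itself identify resilin.

Confocal autofluorescence also gives too little contrast to separate the two materials in these arches, although that is less certain. Overlapping blue emission is a possible but unproven explanation, and weak excitation of resilin at 405 nm is another.

Stain the resilin with Acridine Orange. Judged by eye, it gives the same distribution in confocal images as resilin autofluorescence does under wide-field ultraviolet. Why it favours resilin is unknown.

1. Remove the muscle. Hyaluronidase/trypsin at 0.5 mg/ml for five hours at 37°C works. Avoid proteinase K and collagenase, which digest this resilin.
2. Photograph the unstained arch under wide-field ultraviolet with a DAPI filter set (excitation 352–402 nm, emission 414–477 nm).
3. Stain overnight with 0.01 mg/ml Acridine Orange in PBS containing 1% Triton X-100. Leave out Calcofluor White.
4. Clear the arch. Dehydrating in ethanol and mounting in methyl salicylate works.
5. Image the dye at 488 nm, collecting 520–580 nm, and the cuticle at 405 nm, collecting 410–465 nm. Adjusting the detector offset to reduce cuticle signal in the dye channel gives usable reconstructions.

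The stain outlines resilin in adults of the froghopper Lepyronia quadrangularis and the planthoppers Acanalonia conica, Thionia bullata and Apache degeeri. It is the place to start in similar structures, but its selectivity in other insect groups or thin cuticle isn't established, and neither is the separation problem.

Wide-field ultraviolet reveals resilin in these arches without a stain, so it remains suitable for two-dimensional views. Autofluorescence at 405 nm is not always a good cuticle channel, as it can be weak in fine nymphal tendons. For imaging cuticle alone, 561 nm excitation is less affected by pigment and thickness.

As a control, scan an unstained arch in your final mountant at the same settings to see how much background reaches the dye channel. Before measuring volumes, confirm that the stained region clearly exceeds that background and matches the ultraviolet photograph. Map resilin from Acridine Orange, and read the blue signal outside the stained region as cuticle.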